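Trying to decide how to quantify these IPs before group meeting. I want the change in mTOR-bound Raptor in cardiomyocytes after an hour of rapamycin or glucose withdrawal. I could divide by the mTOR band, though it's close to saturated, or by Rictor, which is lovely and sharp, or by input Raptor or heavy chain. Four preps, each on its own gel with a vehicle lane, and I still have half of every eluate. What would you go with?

I'd divide by mTOR, once it's in the linear range, because Raptor per mTOR recovered is what you're asking about. Try a shorter exposure or lower scan intensity first. If the band is overloaded, rerun using part of the remaining eluate, with about a quarter of the previous load for mTOR and a twofold dilution series of vehicle to check linearity. If Raptor gets too faint, measure it from a heavier load of the same eluate.

Rictor is tempting, but even short rapamycin treatment can reduce its recovery with mTOR while phospho-AKT S473 holds steady, so dividing by it could hide Raptor loss. That may not happen in cardiomyocytes at one hour, so check Rictor/mTOR as a separate readout. Heavy chain only tracks the antibody, and input Raptor doesn't correct for IP efficiency, though it's worth showing to confirm that total Raptor is steady.

Divide each Raptor/mTOR ratio by the vehicle ratio on the same gel, and plot all four preps with the geometric mean and 95% confidence interval. Test the log2 fold changes against zero with one-sample t tests, correcting for the two comparisons. Expect rapamycin to lower the ratio, whereas glucose withdrawal may leave it steady or raise it even as mTORC1 activity falls.

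If group meeting comes first, show Raptor/mTOR from your lightest exposure beside Raptor alone, both relative to vehicle, and call it preliminary, since a nearly saturated mTOR band can hide uneven recovery.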